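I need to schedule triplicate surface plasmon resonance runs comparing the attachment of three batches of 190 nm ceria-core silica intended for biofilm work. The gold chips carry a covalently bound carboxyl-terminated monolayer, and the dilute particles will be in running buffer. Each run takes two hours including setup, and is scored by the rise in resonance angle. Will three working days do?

Short runs scored by angle make me pause, since a surface that loses material can conceal what it gains. Under a biofilm, the angle can drop for some eight hours even as particles penetrate, probably because the film loosens. There I'd read the reflectivity at the dip minimum, and distrust the faint waveguide feature too.

But that masking needs a layer able to loosen and withdraw mass from the sensed region. These chips have only a single anchored layer of molecules, so attachment should simply raise the angle.

Three days will do. I'll run each batch once daily on a fresh chip, rotate the order, and compare angle shifts as planned.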